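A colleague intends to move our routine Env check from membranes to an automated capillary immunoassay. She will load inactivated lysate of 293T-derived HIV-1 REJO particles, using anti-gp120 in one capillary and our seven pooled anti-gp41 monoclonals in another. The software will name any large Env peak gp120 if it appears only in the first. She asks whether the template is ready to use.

A peak appears only when an antibody recognizes the separated protein, so a missing peak need not mean missing protein. On conventional blots of this material, the pool misses both the 120 and 140 kDa bands, whereas the gp41 antibody 2F5 faintly stains the upper one, probably through uncleaved gp160. Whether capillaries behave alike is unproven. Start with a parallel Western using 2F5 at 2 µg/ml, and test the pool in capillaries against known gp160 matched to the upper peak's anti-gp120 signal. Keep automatic naming switched off until both are done.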